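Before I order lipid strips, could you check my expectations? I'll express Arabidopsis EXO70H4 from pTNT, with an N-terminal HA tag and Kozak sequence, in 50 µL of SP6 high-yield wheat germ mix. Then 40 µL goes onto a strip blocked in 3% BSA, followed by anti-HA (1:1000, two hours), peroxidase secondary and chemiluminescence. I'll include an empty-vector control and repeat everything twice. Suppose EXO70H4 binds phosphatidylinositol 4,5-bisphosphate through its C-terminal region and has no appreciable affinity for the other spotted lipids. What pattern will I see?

The first consideration is whether the reaction supplies enough protein. A high-yield wheat germ mix might give roughly 10 to 100 µg/mL, so 40 µL contains about 0.4 to 4 µg. For a protein near 70 kDa, that is around 6 to 60 pmol. Diluted into a few millilitres to cover the strip, it gives roughly 0.1 to 1 µg/mL, the usual working range for overlays. Each spot typically carries 100 pmol of lipid, while chemiluminescence detects femtomoles of tagged protein, so retaining even a small fraction is sufficient.

Premature termination could leave fragments bearing the N-terminal HA tag. However, binding here depends on the C-terminal region, so fragments lacking it should wash away before the antibody is added. They would neither compete for the lipid nor consume antibody. Even if half the chains were incomplete, the signal would fall only about twofold. A different pattern would require abundant fragments with a new lipid affinity, or almost no full-length product, and neither is likely for a plant protein of this size in wheat germ extract.

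The extract also brings its own proteins, which could occupy or modify the lipid. After roughly hundredfold dilution, though, these are present at perhaps a few tenths of a milligram per millilitre against 30 mg/mL BSA in the block, and only a small fraction will act on phosphoinositides. Magnesium and ATP are diluted equally. Nearly all the accessible lipid would have to be masked or destroyed to erase the spot, which is unlikely. The empty-vector strip covers any antibody background from the extract.

The expected pattern is a clear spot at phosphatidylinositol 4,5-bisphosphate, with the other lipids and the blank position at or near background, and no corresponding spot on the empty-vector strip. Intensity may vary between translations, but the pattern should repeat, so it is reasonable to order the strips.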